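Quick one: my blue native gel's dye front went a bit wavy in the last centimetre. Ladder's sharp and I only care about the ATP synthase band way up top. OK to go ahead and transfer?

Yes, go ahead and transfer. A little waviness in the last centimetre is common, usually from slight heating or salt and detergent running near the front. With a sharp ladder, there's no reason to think ATP synthase has been affected that far up.

Trim off the dye front first, since the excess Coomassie competes with protein for the membrane. Use PVDF, because nitrocellulose binds the dye strongly and won't tolerate methanol destaining. If you don't have established settings, a cold wet transfer overnight at 20 to 30 V suits a complex this size.

Afterwards, fix the membrane in 8% acetic acid for 15 minutes, rinse and air dry. Mark the ladder in pencil while you can see it, then clear the blue with methanol and rinse in water before blocking.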